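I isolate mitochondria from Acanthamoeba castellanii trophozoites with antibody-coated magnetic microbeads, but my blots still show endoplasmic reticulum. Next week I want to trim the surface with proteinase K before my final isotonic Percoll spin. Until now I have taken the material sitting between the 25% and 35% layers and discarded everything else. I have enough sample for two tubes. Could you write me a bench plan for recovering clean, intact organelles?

Change where you collect. Expect the digested mitochondria to pass through 35% Percoll, and give them a 50% layer to land on. Your usual cut could miss most of them.

Digestion removes little mass, but it probably detaches light membranes from other organelles that were keeping the mitochondria afloat. Any loss of beads should not lift the band, since untreated mitochondria reach the same interface with or without them.

1. Mix stock Percoll equally with double-strength buffer to give 50% Percoll in 0.28 M sucrose. Dilute portions with isotonic buffer, and layer 2 mL of 50%, 2 mL of 35% and 4 mL of 25% in each tube.
2. Wash protease inhibitors out of the mitochondria, and leave half undigested for your second tube.
3. Digest the rest for 10 minutes at room temperature, at a dose titrated to cleave surface proteins while sparing intermembrane-space proteins.
4. Chill, add PMSF to 0.5 mM, and add two volumes of cold buffer with inhibitors. Pellet at 12,000 g for 6 minutes and resuspend gently.
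5. Load both gradients and spin in a swinging-bucket rotor at about 42,000 g for 60 minutes at 4 °C.
6. Look for the digested band at 35%/50% and the control at 25%/35%. Draw about 2 mL of each through the tube wall with a needle, avoiding the lighter material above. Save the other interfaces separately.
7. Add 12 mL of isotonic buffer to each fraction and pellet at 15,000 g for 10 minutes.

Blot both interfaces for mitochondrial and reticulum markers, and check integrity by protease protection or electron microscopy. Depth alone establishes neither purity nor damage. The shift is known from one strain and its explanation has not been tested directly, so let your own pair of tubes settle which fraction you keep.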